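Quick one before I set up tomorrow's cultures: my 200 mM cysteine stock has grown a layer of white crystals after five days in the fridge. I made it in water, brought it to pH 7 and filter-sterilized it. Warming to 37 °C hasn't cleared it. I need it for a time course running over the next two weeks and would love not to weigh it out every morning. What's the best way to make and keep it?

Make a fresh acidic stock and freeze it in single-use aliquots. Your crystals are almost certainly cystine, which forms when cysteine oxidizes in air at neutral pH and is barely soluble. Warming won't reverse that, and the remaining liquid is no longer 200 mM, so discard it.

For 20 mL of 200 mM, dissolve 0.70 g of L-cysteine hydrochloride monohydrate, or 0.63 g of the anhydrous hydrochloride, in degassed water and make up to volume. Leave the pH alone, since acidity greatly slows oxidation. If you only have the free base, use 0.48 g in 0.2 M HCl. Filter-sterilize, fill small screw-cap tubes with just enough room for expansion, and freeze at −20 °C, or −80 °C if you have space. That will cover two weeks comfortably. Thaw one each morning, mix well, check that it's clear and discard the leftovers.

Add it to the medium just before use, because it will start oxidizing again there. Well-buffered medium usually copes with 1 mM, but check the pH in a spare portion at your highest dose. If it drops, neutralize that day's aliquot immediately before adding it, using roughly one equivalent of sterile NaOH, and match the added salt in your controls.

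If you have anaerobic equipment, a stock under nitrogen in a butyl-stoppered serum bottle also keeps well and is handier for repeated syringe dosing. Avoid preserving it with DTT or TCEP, which would carry over into your cultures. If the exact dose matters, compare the first and last aliquots with Ellman's reagent to confirm that the free thiol has held steady.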